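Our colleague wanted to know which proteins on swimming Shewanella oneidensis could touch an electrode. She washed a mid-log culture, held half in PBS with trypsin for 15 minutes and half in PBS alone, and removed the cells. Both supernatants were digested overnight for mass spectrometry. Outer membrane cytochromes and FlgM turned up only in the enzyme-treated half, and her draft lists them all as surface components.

Lists like this arise because trypsin both clips surface proteins and can change how much exported protein is released or recovered. Washed cells briefly held in buffer may yield almost none, even after overnight digestion, so subtraction leaves secreted proteins behind. She should first sort her hits into surface-anchored, secreted and cytoplasmic classes. The cytochromes remain surface candidates. FlgM, a soluble exported regulator, should be reported as showing protease-dependent recovery. The effect has limited evidence and is untested in Shewanella, so any surface claim needs independent support, such as intact-cell antibody labelling.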